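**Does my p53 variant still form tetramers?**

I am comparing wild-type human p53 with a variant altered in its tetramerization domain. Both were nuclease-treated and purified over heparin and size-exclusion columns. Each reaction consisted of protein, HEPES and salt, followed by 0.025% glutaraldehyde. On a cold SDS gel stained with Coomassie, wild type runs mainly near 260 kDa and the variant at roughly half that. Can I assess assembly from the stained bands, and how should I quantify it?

**Best answer:** Yes, ordinary protein densitometry suits this experiment, and your pattern suggests that the variant mostly forms dimers.

There would be more to read if you had fixed the protein in the presence of a short duplex. DNA can stay with mildly fixed p53 through a cold SDS gel, despite reacting poorly with glutaraldehyde. The tetramer and higher bands may then contain DNA, and you need a labelled probe and a dye scan to tell which do. Your reactions contain just purified protein and buffer, so you can treat the bands as protein oligomers and proceed as follows.

1. Match the protein concentrations of the two preparations. Assembly depends on concentration, so a dilute sample can look defective.
2. Run an unfixed lane of each. Both should give a monomer at about the same position, which rules out a large truncation as the reason for the difference.
3. Titrate fresh glutaraldehyde from 0.01% to 0.5%, fixing for 20 minutes. Choose a low concentration that captures wild-type tetramers, since excess distorts migration. Your 0.025% is a suitable choice for p53.
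4. Add SDS buffer and run both proteins on the same 4–12% gel with high-mass markers. Crosslinked proteins migrate somewhat irregularly, so regard the masses as approximate.
5. Stain, image without saturation and subtract local background. For each lane, divide the tetramer signal by the summed signal of all p53 bands. Do the same for the dimer.
6. Repeat with independent preparations and compare those fractions between wild type and variant.

Report the values as the fractions captured under your conditions, because they reflect crosslinking efficiency as well as assembly. A substitution can alter that efficiency, particularly if it removes a lysine. Size-exclusion chromatography with light scattering would give you an independent check on the mass in solution.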